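Seeing two genes rise and fall together in RNA sequencing data, a hasty reader infers shared regulation. But each sample was scaled on the assumption that all genes track its total reads. Two genes that depart from this in the same way can acquire a correlation from the scaling itself.

In calcium imaging, the same reader sees a quickly falling Fura-2 ratio and infers quick recovery. Yet the dye's two signals may simply be fading unequally. Both mistakes come from trusting a correction without examining what it divides by.

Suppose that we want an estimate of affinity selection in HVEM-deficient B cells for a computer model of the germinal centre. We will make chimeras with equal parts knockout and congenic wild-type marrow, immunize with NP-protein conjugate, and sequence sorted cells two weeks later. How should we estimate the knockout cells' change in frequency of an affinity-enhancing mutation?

The handiest reference sits inside the process being measured, where its own changes would pass into our estimate.

| Field | Reference | Unsafe assumption |
|---|---|---|
| Sequencing | Total reads | All genes track it |
| Imaging | Second signal | It fades equally |
| Chimeras | Wild-type partners | Competitors leave them unchanged |

The cases share logic, though not mechanism, and the direction has to be learned separately. Wild-type cells competing with HVEM-deficient cells carry the mutation unusually often, so a within-mouse estimate would exaggerate the knockout's deficit.

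Treat the partners as a second outcome instead of a baseline. Make an equal number of wild-type littermate:reference chimeras, matching reference marrow, allotypes, ratio and immunization. Measure mutation frequency in all four populations. Because even the control-corrected gap combines both sides' changes, give the model two estimates with confidence intervals: knockout minus littermate, and the difference between their respective partners.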